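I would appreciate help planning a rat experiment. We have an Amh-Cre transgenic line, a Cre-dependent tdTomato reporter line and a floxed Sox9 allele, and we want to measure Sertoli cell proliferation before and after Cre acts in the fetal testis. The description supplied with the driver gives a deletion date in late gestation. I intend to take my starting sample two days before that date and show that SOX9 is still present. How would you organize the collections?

The usual approach is to borrow a deletion date, sample ahead of it and confirm that the protein is there. Its flaw is that protein can remain detectable in cells where Cre has already been active.

This happens in mixed C57BL/6–129 mice with the AMH-Cre transgene in Plekha5. A ROSA26-YFP reporter labels essentially all their Sertoli cells by E12.5, earlier than expected, whereas protein from floxed Nr5a1 is present at E12.5 and undetectable at E13.5. Even in mice, results differ between labs. Whether anything similar holds for your rat driver and target isn't established by those findings, so measure your own dates and do not assume a one-day lag.

First, and most important, test the proposed starting stage. Breed fetuses carrying Cre and tdTomato with wild-type Sox9. Collect testes at that stage and at the supplied deletion date, immunostain for the reporter, and compare the fractions of Sertoli cells labeled. If even some are labeled at the earlier stage, Cre has already acted there.

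Second, if that sample is labeled and you need to know when activity begins, try earlier collections. Complete labeling says only that recombination occurred by that age. Treat each earlier stage as a candidate and check it, because you can bracket onset only once you have a negative one. Before cords form, Sertoli cells will be harder to locate.

Third, follow the protein separately. Co-stain SOX9 and tdTomato at successive stages in floxed fetuses, with Cre-positive, Sox9 wild-type fetuses processed alongside. Use this series to date SOX9 loss, and use the reporter series to date Cre activity.

If you turn out to need only testes lacking SOX9 at a later age, confirm the loss directly and skip the search for onset. For the before-and-after design you describe, run the reporter cross now and let it choose your starting stage.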